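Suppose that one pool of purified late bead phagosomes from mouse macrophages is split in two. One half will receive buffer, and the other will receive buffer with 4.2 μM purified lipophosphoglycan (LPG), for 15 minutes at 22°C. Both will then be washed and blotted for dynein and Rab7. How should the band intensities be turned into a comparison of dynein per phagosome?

Begin with what makes a band. Within the detector's linear range, its background-subtracted intensity is proportional to the number of phagosomes loaded, N, and to the protein on each. If d and r are the amounts of dynein and Rab7 per phagosome, the bands are

D = a × N × d and R = b × N × r,

where a and b are detection factors shared by lanes on the same blot.

Dividing one band by the other removes the loading:

D/R = (a/b) × (d/r).

Dividing the treated ratio by the mock ratio then removes the detection factors:

Q = (d_treated/d_mock) ÷ (r_treated/r_mock).

Q therefore equals the fold change in dynein whenever Rab7 per phagosome stays constant.

That condition can fail when cholesterol is extracted. Methyl-β-cyclodextrin takes about half the Rab7 off isolated late phagosomes while dynein stays bound, giving Q ≈ 1/0.5 = 2 with no motor gained. That outcome varies between laboratories, so anyone extracting cholesterol should check both proteins separately on equal numbers of phagosomes.

Here the only addition is LPG, which at this dose and duration leaves cholesterol and Rab7 in place. The Rab7 term is 1, and Q measures what we want. LPG does spread dynein more evenly over the surface, but a band adds up protein wherever it sat on the phagosome.

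The usual procedure follows.

1. Run the mock and LPG samples on the same blot, keeping both signals in the linear range.
2. Subtract local background from each band.
3. Calculate D/R for each lane.
4. Divide the LPG ratio by its paired mock ratio to obtain Q.
5. Repeat with independent preparations, and summarize Q with a confidence interval.

Expect a value near 1, since LPG also leaves dynein in place. Normalize to Rab7 as usual, and report Q as the relative amount of dynein per phagosome.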